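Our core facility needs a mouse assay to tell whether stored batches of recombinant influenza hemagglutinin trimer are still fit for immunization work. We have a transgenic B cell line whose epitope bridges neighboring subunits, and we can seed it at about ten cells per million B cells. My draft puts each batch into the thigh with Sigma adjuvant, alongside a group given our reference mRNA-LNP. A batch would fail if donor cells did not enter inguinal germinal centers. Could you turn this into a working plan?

First establish that a good batch can pass. Soluble HIV apex trimer in that adjuvant can miss rare precursors after intramuscular injection while priming them intraperitoneally. This is narrow evidence and may not extend to hemagglutinin, but if it does, your draft would discard sound stock.

Start with fresh protein. For each dose, combine 10 μg in 100 μL of PBS with 100 μL of Sigma adjuvant and mix for a minimum of 25 minutes. At 24 hours after transfer, inject it intraperitoneally. Give a separate route-control group an equal protein dose in the thighs, respecting volume limits. Include intraperitoneal positive controls seeded at around 100 precursors per million.

Thirteen days later, sample the spleen after abdominal injection and the inguinal nodes after thigh injection. Score the percentage of germinal center B cells that are donor-derived, verify binding with antigen and epitope-knockout probes, and assay epitope-specific IgG.

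Adopt the thigh route only if fresh protein reliably works there. Then judge stored batches against fresh protein by the validated route, since a responding mRNA reference cannot validate protein delivery.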